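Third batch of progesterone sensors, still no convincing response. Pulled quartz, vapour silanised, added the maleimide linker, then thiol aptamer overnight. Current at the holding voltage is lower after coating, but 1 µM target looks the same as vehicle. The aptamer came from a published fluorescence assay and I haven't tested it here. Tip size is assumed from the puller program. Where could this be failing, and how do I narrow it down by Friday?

My best bet is that the aptamer isn't producing a usable structural change on the surface. Progesterone is small and neutral, so the signal depends on the DNA rearranging. If the published assay displaced a complementary strand, the aptamer alone may barely move. Check that, along with the tethering end, affinity and buffer, especially magnesium.

There are four other likely causes:

- You may be holding at the insensitive polarity. Switching is thought to change both the DNA layer's charge density and its ion permeability, and these effects add on the low-current side of the sweep but tend to cancel on the high-current side. Read the low-current side, normally near +0.5 V inside relative to the bath.
- The tips may be too wide. Estimate diameter from bare conductance and cone angle, aiming for roughly 10 nm, since 20 nm can be too wide to respond.
- The aptamer may not be attached, since silane alone can lower the current. Use fresh silane and linker, then reduce, desalt and fold the DNA before coupling at pH 7.0 to 7.4.
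- Progesterone may be disappearing into plastic or PDMS. Dilute it freshly in glass and try 10 µM against matched vehicle.

Today, sweep an existing tip through both polarities with and without target. Then repeat the published fluorescence assay in both its original buffer and yours, if you have the labelled strands. Otherwise, try circular dichroism with and without target, using an ethanol stock and subtracting a progesterone blank. A shift is encouraging, though no shift is inconclusive.

Tomorrow, coat six sized tips, recording sweeps from −0.5 to +0.5 V in the same buffer. Assuming an aminosilane, rectification should weaken or reverse after silanisation, then return towards the bare direction with DNA. Use sister tips for the bare and intermediate measurements to keep salt out of the silanisation.

On Thursday, compare vehicle, 1 µM and 10 µM using full sweeps, allowing 15 to 20 minutes each. On the low-current side, expect a rise if the layer expands or a fall if it contracts. Include scrambled or unrelated DNA tips.

By Friday, a response only at the other polarity means changing your holding voltage, binding only in the published buffer means switching buffer, and no DNA rectification shift means fixing the coupling. If binding, size and coating all pass but both polarities stay flat, move to a strand displacement design, which gives a larger charge change. If the original assay fails, change aptamer before making more.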